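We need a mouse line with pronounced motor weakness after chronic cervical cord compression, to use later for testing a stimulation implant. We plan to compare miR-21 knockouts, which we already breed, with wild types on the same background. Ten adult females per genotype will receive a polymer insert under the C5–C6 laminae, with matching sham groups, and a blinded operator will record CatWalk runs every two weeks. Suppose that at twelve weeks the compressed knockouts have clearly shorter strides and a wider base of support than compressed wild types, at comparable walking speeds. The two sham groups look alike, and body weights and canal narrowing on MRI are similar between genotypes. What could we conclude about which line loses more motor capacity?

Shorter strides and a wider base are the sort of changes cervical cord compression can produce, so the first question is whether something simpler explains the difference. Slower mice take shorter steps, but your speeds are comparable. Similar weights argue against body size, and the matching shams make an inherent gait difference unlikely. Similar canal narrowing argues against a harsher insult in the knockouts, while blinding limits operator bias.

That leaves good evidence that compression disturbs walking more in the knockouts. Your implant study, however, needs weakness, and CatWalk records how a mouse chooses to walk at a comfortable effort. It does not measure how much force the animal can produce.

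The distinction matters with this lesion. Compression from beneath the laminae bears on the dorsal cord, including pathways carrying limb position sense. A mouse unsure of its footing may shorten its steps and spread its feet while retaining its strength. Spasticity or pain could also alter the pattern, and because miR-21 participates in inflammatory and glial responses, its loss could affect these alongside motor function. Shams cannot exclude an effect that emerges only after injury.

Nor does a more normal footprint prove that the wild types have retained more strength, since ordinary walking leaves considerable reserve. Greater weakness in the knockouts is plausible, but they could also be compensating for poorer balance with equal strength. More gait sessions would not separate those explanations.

Before putting odds on weakness, I should ask what we would see if the knockouts were simply in more pain. They could take short, guarded steps on a broad base, with normal shams, equal weights and equal canal narrowing. That matches every observation, so none of your controls favours weakness over it. The knockouts could even be both more sensitive and stronger, although only measurement can establish either difference.

The two accounts diverge once we probe sensation and unload the limbs. Guarding predicts exaggerated responses to touch or heat with relatively preserved swimming. Greater motor loss predicts poor propulsion even in water.

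I would therefore report a larger gait abnormality in the knockouts and make no claim about which line loses more motor capacity. Pair von Frey and tail flick tests with endpoint swimming and rotarod in these animals, keeping the operator blinded and comparing each line with its shams. Select the line that performs worse on the two motor tasks, and report pain separately, since an implant that relieved pain could otherwise appear to restore strength. I am confident that this distinction is needed, and I would not favour the knockouts on their footprints.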